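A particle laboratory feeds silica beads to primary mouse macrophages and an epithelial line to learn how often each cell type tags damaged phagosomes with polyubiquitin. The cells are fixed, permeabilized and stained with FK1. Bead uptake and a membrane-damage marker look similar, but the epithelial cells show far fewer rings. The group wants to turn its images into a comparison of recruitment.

Let the adjacent cytosol have mean intensity B and standard deviation s, and let the rim have mean R. A ring is visible only if its excess, R − B, stands out from the surrounding fluctuations. Hence:

contrast = (R − B) / s.

FK1 also stains cytosolic polyubiquitin, which can raise B and s. Identical coats can therefore yield different counts, despite equal uptake and damage.

Start with intact cells at identical, unsaturated settings. Divide the macrophage rim excess by the epithelial s to judge whether such rings would show. If positive controls separate clearly from undamaged phagosomes, count normally.

If cytosol obscures them, remove the background. Gently break both cell types, spin their postnuclear supernatants onto coverslips, then fix and stain. Score at least 100 membrane-marked phagosomes per replicate, confirming that macrophage and negative-control scores survive handling unchanged.

This reasoning comes from Legionella vacuoles, where wild type, checked against dotA, usually scores roughly 55–80% in intact mouse marrow macrophages and U937 cells. Masking is disputed in U937, unconfirmed in Drosophila Kc167 and untested for beads, so verify it locally.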